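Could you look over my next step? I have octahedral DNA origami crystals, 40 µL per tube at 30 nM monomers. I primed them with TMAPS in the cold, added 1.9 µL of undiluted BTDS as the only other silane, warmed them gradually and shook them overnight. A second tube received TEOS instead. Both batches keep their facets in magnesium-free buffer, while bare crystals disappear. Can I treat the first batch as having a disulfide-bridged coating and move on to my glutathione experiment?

Yes, go ahead. A recipe becomes a poor guide to the coating when TEOS and BTDS share a reaction, because the faster TEOS can probably build an uncleavable network even as the minor ingredient. Your TEOS went into a separate tube, so it never competed with BTDS. Survival without magnesium also shows that your dose and growth time were sufficient.

Run the usual experiment:

1. Divide the BTDS crystals in two, and do the same with the bare and TEOS controls.
2. Give one portion of each fresh 10 mM glutathione for three hours, keeping its partner in buffer alone.
3. Wash them all, then leave them in magnesium-free Tris-acetate-EDTA for at least three hours.
4. Examine them by electron microscopy.

Only the bare crystals and the reduced BTDS crystals should fall apart. Score them after the EDTA step, since reduction can remove protection while leaving much of the silica in place. Results with these coatings vary between labs, so let this comparison confirm the response of your batch. Your recipe needs no change.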